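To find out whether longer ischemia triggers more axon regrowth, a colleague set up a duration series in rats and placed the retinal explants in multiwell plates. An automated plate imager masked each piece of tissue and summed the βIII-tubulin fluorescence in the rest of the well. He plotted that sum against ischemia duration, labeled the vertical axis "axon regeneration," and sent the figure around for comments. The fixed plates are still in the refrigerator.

Summing fluorescence outside the tissue treats every labeled structure as an axon, but some Müller cells and astrocytes also contain βIII-tubulin. Since ischemia sends more of them onto the plate, the imager could produce a rising curve with no change in axon growth.

He should stain the stored plates for GFAP and nuclei, then tile the complete border of comparably sized explants. The new vertical axis should show the number of thin, unbroken, tubulin-positive, GFAP-negative fibers crossing a ring 200 µm beyond that border, scored without knowledge of duration.

Two software shortcuts will fail. Enlarging the tissue mask can leave long glial processes in the measurement, while dropping every GFAP-positive pixel loses axons lying on glia. Overlaps need confocal sections.

He should average about five to eight attached explants per retina and compare each injured eye with its fellow before plotting by duration. A second panel should show external GFAP area divided by explant area, with double-positive cell counts alongside. Readers can then see whether axons, glia, or both respond.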